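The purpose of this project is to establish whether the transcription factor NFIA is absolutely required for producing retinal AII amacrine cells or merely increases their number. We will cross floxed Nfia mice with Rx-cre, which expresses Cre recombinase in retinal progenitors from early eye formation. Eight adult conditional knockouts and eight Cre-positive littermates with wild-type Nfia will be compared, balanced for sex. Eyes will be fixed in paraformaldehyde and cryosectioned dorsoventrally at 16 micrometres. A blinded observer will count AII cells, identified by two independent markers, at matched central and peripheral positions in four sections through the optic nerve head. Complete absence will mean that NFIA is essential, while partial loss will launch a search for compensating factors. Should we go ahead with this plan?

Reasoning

The observer will record marker-positive cells in sections of adult retina. To show whether NFIA is essential, those counts must represent the AII population, and any AII cells remaining must have developed from progenitors that actually lacked NFIA.

Misidentification is a modest concern. Deleting a transcription factor could silence a marker without removing the cell, but two independent markers make that less likely. Sampling is also adequate for a large effect, since AII cells are numerous and four sections from each of eight animals should contain many in controls. Toxicity from Cre itself is covered by the Cre-positive littermates.

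The unverified step is that a knockout animal has a uniformly knockout retina. Rx-cre acts early, but recombination can be incomplete and varies with the floxed allele and the animal. A progenitor that escapes deletion produces a column of descendants with functional Nfia. If a tenth of progenitors escaped, roughly a tenth of the normal AII population could remain even if NFIA were indispensable. The same count would result if deletion were complete and NFIA merely increased production tenfold. Neither blinding nor additional mice would separate these explanations, yet the decision rests entirely on the difference between none and some.

The tissue can distinguish them, because NFIA normally persists in adult AII cells and in neighbours such as Müller glia. Survivors that contain NFIA and sit in NFIA-positive patches would indicate escape from deletion. Survivors lacking NFIA within uniformly negative territory would support production without it.

The cross should go ahead, but the rule for interpreting partial loss needs changing. Incomplete deletion is a credible risk, though not a certainty, and could launch a search for compensating factors that do not exist. Co-stain the counted sections for NFIA, using the littermates as positive controls, and score each remaining AII cell and its surroundings. Absence from all NFIA-negative territory should count as evidence of a requirement, and only NFIA-negative AII cells should prompt the search.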